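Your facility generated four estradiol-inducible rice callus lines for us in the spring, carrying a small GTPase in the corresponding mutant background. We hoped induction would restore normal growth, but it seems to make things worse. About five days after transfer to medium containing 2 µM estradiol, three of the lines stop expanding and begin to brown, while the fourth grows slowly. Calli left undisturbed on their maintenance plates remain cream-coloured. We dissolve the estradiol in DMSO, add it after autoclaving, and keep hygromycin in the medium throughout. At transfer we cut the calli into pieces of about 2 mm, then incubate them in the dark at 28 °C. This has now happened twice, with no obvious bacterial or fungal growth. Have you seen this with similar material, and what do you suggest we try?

The likeliest explanation is that 2 µM induces too much GTPase. Excess small GTPase can disrupt growth, and some rice Rac/ROP proteins promote cell death. Your fourth line may simply express less. However, only the transferred calli are cut, and 2 mm pieces can brown from wounding, particularly on hygromycin, so handling is a close second.

To separate these, transfer cut pieces and intact 4 to 5 mm clumps onto DMSO alone and onto 0.02, 0.2 and 2 µM estradiol. Use actively growing callus, keep DMSO constant at 0.1% or less, and omit hygromycin, which is safe for a short test. Include the untransformed mutant, plus one DMSO plate of cut transgenic pieces with hygromycin. Photograph at five days and compare weight gain at two weeks.

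If browning follows dose only in the transgenic lines, use the lowest dose that improves growth. If cut pieces brown without estradiol, switch to larger clumps, or allow a week of recovery before induction. Browning only with hygromycin means leaving it out of assays, while damage to intact untransformed callus would make me replace the DMSO and estradiol.

Freeze samples at 24 hours to compare expression with wild type before browning begins. If even the lowest dose overshoots, try 2 nM or short pulses, with a native promoter construct as the fallback.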